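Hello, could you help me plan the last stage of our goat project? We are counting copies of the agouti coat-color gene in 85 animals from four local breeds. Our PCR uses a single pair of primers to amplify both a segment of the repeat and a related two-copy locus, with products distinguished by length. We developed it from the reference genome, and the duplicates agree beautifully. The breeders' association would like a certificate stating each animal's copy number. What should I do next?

Plan on confirmation before certification. Local breeds may carry primer-site variants absent from the reference genome. A copy carrying one can fail to amplify, leaving beautiful duplicates that are both one short.

First, design two more ratio assays at separate sites in the repeat, each with its own reference locus. Next, type all 85 goats and certify counts that agree. Where one assay reads one lower, clone and sequence across its primer sites. Any certificate issued sooner should name the assay and use wording such as "five copies detected; six not excluded."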